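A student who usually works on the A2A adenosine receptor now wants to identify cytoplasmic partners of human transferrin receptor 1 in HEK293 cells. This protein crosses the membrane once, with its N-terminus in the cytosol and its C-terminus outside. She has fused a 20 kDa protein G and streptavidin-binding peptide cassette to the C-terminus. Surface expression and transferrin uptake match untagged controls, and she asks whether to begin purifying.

Question 1: When does this cassette cause trouble at a C-terminus?

Answer: It can interfere when that end faces cytoplasmic partners. On A2A it sharply lowers agonist potency despite normal antagonist binding, so A2A is tagged at its N-terminus for signalling work.

Question 2: Does that concern apply here?

Answer: It does not. Her protein's C-terminus is extracellular, across the membrane from the partners she wants.

Question 3: What should she do?

Answer: She should keep the construct and purify on IgG and then streptavidin, alongside untransfected controls. Moving the cassette would put it among those partners.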